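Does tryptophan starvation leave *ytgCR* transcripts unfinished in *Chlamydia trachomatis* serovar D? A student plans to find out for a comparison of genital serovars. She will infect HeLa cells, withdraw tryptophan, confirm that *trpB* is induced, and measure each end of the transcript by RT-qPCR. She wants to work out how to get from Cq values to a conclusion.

Add a culture with 120 µM indolmycin in tryptophan-free medium, and run it beside the replete and withdrawal cultures, all in HeLa cells from 8 to 28 hours after infection. The need follows from what each measurement counts.

The 5′ amplicon counts transcripts that cover the early part of the gene, and the 3′ amplicon counts those that extend farther. With both assays doubling each cycle, their ratio is proportional to R = 2^(Cq5′ − Cq3′). Dividing treated R by replete R cancels fixed differences between assays, so polarity gives a quotient below one.

A quotient near one can arise because the transcript is unresponsive or because the treatment is insufficient. Measuring *trpB* cannot separate these, since it reports release of repression. In serovar L2, withdrawal induces *trpRBA* about 100-fold yet leaves the *ytgCR* ratio unchanged, while interferon-gamma and indolmycin, which directly blocks tRNA charging, both lower it.

Whether serovar D behaves likewise is unknown, so let the three cultures decide. If neither treatment lowers R, troubleshoot with L2 alongside. If both do, use medium alone. If only indolmycin does, keep the drug.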